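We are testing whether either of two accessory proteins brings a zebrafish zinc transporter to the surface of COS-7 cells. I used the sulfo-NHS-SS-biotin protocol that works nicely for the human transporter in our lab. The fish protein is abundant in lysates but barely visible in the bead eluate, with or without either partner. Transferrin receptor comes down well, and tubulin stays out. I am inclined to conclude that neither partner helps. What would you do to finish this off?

Hold that conclusion until you know the fish transporter can take up the label. The reagent needs accessible extracellular amines, mostly lysines. Without them, a partner could greatly improve delivery and leave the eluate nearly blank. Transferrin receptor and tubulin cannot test this, and neither can your human protein. Human TMC1, for instance, labels well, whereas mouse TMC1 labels weakly even when it is at the surface.

Start with a structure prediction for the very construct you transfect. Count external lysines, excluding those buried, lying close to the bilayer or held in salt bridges, and consider whether a partner might cover the rest. Next, label a fish version independently known to reach the surface beside an ER-retained version. If usable lysines remain in every condition and the surface version labels far better, your negative result is meaningful.

Otherwise, change the readout:

1. Put mCherry on the transporter's C terminus and cotransfect EGFP-CAAX, adding each partner or empty vector. Run the two localization controls too.
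2. Have a colleague mask the conditions, then acquire confocal sections showing distinct cell borders. Use identical settings and thresholding rules throughout.
3. Compute a thresholded Manders coefficient per cell. The numerator is CAAX intensity in pixels where both signals clear threshold, and the denominator is all CAAX intensity above threshold.
4. Choose the sample size from the variability of the controls. Compare condition means over separate transfections, calling differences within replicate variation ties.
5. Check the best conditions by plasma membrane isolation and western blotting, normalized to Na/K-ATPase. Expect some contaminating signal, and judge it using the retained construct and an ER marker such as calnexin.

If microscopy and fractionation both show increased delivery, accept it despite the weak eluate. The imaging is suited to large shifts and is unvalidated for subtle ones. It also cannot establish membrane insertion or zinc transport.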